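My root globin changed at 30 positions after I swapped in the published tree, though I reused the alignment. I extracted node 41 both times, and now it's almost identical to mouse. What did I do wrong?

You most likely extracted a different ancestor. Node numbers are assigned from each tree's layout and taxon order, so they don't carry over between trees. Node 41 was the root in your first run, but is now probably a recent ancestor near mouse.

1. Open the labelled tree written by the second run and find node 41. If it sits among the rodents, that explains it.
2. Find the ancestor you want by its descendants, as the most recent common ancestor of two taxa on opposite sides of your group's deepest split. Extract that sequence from the existing output, with no rerun needed.
3. If node 41 does appear at the base, check the rooting. Published Newick files are often unrooted, and the program's arbitrary root may lie beside mouse. Root on your outgroup, rerun, and take the node where the ingroup begins. Without an outgroup, it's best to add one, since standard reversible models can't locate the root.
4. If both look right, check that the tips are labelled correctly and that branch lengths were re-estimated from your alignment, because published lengths may be in other units.

At the correct node, expect the differences between trees to fall mostly at sites with low posterior probabilities. In future, have your script select nodes by their descendants, using ete3 or ape.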